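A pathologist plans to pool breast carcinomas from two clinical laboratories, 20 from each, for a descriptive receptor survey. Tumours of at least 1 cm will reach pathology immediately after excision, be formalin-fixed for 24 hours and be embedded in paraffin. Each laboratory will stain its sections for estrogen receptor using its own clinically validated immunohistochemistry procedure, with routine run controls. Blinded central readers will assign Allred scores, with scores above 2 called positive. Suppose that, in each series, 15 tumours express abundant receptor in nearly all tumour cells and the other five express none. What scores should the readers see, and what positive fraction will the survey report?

The readers should see Allred scores of 7 or 8 in the 15 receptor-rich tumours from each laboratory, and scores of 0 in the other five. The survey will report 30 of 40 tumours positive, or 75%, with the same fraction in each series.

The Allred score adds a proportion score from 0 to 5 to an intensity score from 0 to 3. Staining in more than two-thirds of tumour nuclei earns 5 for proportion, and abundant receptor should earn 2 or 3 for intensity. A tumour with no stained nuclei earns 0 on both.

Could the two staining procedures disagree enough to change a classification? Different antibodies, retrieval conditions and detection systems can shift intensity, perhaps turning an 8 into a 7. That matters for tumours with sparse, faint staining near the cutoff, but there are none here. Even weak staining in nearly all cells would score 6, well above the threshold. Losing a positive would take an almost complete staining failure, which the run controls should reveal, and gaining one would take spurious nuclear staining, which is very unlikely with a validated assay. Prompt handling and 24 hours of fixation should also preserve the antigen well.

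The two series can be pooled as planned, each contributing 15 positive and five negative tumours.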